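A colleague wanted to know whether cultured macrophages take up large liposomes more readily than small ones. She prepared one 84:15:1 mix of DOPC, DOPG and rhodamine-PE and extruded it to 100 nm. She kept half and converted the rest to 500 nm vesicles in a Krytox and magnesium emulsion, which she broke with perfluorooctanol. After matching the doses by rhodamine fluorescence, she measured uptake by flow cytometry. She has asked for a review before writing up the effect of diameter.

The comparison cannot yet isolate diameter. A shared stock seems to guarantee matching membranes, but only extrusion preserves the ratio. The emulsion route retains DOPG about three times as well as DOPC or the dye, so her large vesicles probably contain 33–40% DOPG. Their more negative surface could itself alter uptake. Matching fluorescence also means that those wells received roughly three times as much DOPG.

I recommend repeating the work as follows.

First, she should confirm efficient fusion. Suitable conditions are 5.4 mM lipid with 20 mM Mg²⁺, mixed for three minutes at about 29,000 rpm with two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant. A population below 200 nm would point to leftover small vesicles.

Second, and most importantly, she should measure what the process keeps. LC-MS with internal standards on the stock and a pilot product gives rᵢ = (final/initial signal for lipid i)/(final/initial signal for DOPG).

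Third, the large vesicles need their own recipe, xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where tᵢ is the fraction in the small ones. Provisional retentions of one third give 93.4% DOPC, 5.5% DOPG and 1.1% dye. That is an untested extrapolation from one formulation, so she should try 4%, 6% and 9% DOPG and allow for lower yields.

Fourth, she should choose the batch whose measured composition matches the small vesicles, and set doses by LC-MS lipid content. Zeta potential against extruded standards in the same buffer is a useful secondary check, though carried-over Krytox or Mg²⁺ may affect it.

If the corrected recipes yield too little, she can instead extrude small vesicles at the measured composition of the large ones. Until the membranes match, her data compare two preparations that probably differ in size, charge and labeling at once.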